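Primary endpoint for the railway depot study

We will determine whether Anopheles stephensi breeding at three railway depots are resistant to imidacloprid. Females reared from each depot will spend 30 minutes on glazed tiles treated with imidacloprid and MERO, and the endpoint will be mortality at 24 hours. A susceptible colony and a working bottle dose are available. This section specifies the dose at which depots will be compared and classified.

We will not convert the bottle dose by area. Imidacloprid with MERO is less potent against this species on tiles, so that dose can make susceptible mosquitoes appear resistant. Instead, we will fit a tile dose-response curve for the susceptible colony at 2000 ppm MERO, covering several orders of magnitude up to 500 mg/m², with uncoated, acetone-only and MERO-only controls. Twice the dose killing 99.9% will be our first, provisional discriminating dose. Depots with mortality below 98% at that dose, under identical conditions, will be reported as having suspected resistance.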